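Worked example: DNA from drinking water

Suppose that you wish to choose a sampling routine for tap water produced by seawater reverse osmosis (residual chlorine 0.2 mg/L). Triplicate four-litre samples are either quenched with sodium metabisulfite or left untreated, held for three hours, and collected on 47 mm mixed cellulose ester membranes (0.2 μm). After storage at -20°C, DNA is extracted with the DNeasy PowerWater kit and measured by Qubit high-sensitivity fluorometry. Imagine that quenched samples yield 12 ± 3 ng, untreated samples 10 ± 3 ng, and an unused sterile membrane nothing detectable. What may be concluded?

Your Qubit reading comes from a dye that responds mainly to double-stranded DNA, whether from living or dead cells. In a typical 100 µL eluate, 10–12 ng is about 0.1 ng/µL, which is low but measurable if you assay 10–20 µL. At a few femtograms per cell, it represents roughly a thousand cells per millilitre, which is plausible for this water.

Consider first whether you would get that signal with no DNA in the water. The membrane and kit would have to supply about 10 ng, and your undetectable blank argues against that. The blank does not cover the bottles or quencher, but metabisulfite is washed away during purification, and the untreated samples give nearly the same yield without it. Trace contamination could matter for sequencing, but is unlikely to explain these totals.

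Material collected on the membrane could also suppress recovery and hide a difference. It would have to cause large losses that either differed between treatments or capped both yields. Reverse osmosis water carries very little organic matter or sediment, dissolved salts mostly pass through the filter, and the kit removes common inhibitors. Nanogram yields are also far below the column's capacity. Any modest loss should affect both groups similarly, so I would not expect it to change the comparison.

You can conclude that both routines recover a small, measurable amount of DNA, about 2.5–3 ng per litre, and that quenching gives no detectable improvement over a three-hour hold at 0.2 mg/L chlorine. The 2 ng difference lies within the scatter, so a modest benefit remains possible, but a severalfold one is unlikely. Either routine is reasonable for DNA yield under these conditions. The result does not address viability or community composition, and you should still quench samples intended for culture.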